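Two fluorescence peaks, one bright and one middling, separate neutrophils from monocytes in a healthy LysM-EGFP reporter mouse. In a spleen with established Listeria infection, the peaks largely merge, and independent surface markers are needed to tell these immune cells apart. What a label distinguishes in one setting, it may lump together in another.

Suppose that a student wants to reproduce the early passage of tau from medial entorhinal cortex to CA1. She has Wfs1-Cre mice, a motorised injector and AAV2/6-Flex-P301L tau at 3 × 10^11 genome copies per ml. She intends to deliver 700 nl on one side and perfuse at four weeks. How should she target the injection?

It is tempting to let the marker do all the targeting, but its selectivity may lapse wherever the mix of cells differs. Wfs1, like brightness, is a proxy for identity, and here the setting varies within a single structure. Ventrally, it may also mark stellate cells that supply the dentate gyrus, although this is unconfirmed. An injection could therefore hit the right cortex and load the wrong pathway.

The coordinates have to be learned from experience. At AP −4.85 and ML +3.45 mm, Wfs1-Cre gives CA1-selective spread at DV −3.3, but dentate spread with weaker CA1 labeling at −3.7. She should choose −3.3, after piloting both depths with a Cre-dependent reporter. Her independent identifiers are reelin co-staining and the position of the axon terminals, which should lie in CA1 stratum lacunosum. In the tau animals, she should map each injection's ventral extent and analyse deep placements separately.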